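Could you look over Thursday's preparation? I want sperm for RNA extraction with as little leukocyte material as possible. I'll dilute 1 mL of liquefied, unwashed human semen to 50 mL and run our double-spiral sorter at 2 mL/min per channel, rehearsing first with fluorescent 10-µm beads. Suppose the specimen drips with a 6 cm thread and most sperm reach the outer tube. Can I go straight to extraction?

Calling that tube clean would confuse good recovery with good separation. A thread over 4 cm means high viscosity, and in such semen the beads shift outward despite 50-fold dilution. The sperm stay on their usual path, so your first collection will hold most of the beads as well.

Build four passes into the preparation. Run the 50 mL at your planned flow, throw away the inner output, and reload the outer output until it has been through four times. You will finish with about 3 mL, so confirm beforehand that this exceeds your system's dead volume.

During the rehearsal, count both beads and sperm in the input and the outer fractions. Expect disappointing separation for a pass or two, and carry on, because it then recovers. Four passes clear nearly all the beads while retaining most sperm.

Whether real leukocytes in unwashed semen behave like the beads is not established, so look at leukocyte carryover in the actual preparation too. Use the fourth outer fraction for your extraction.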